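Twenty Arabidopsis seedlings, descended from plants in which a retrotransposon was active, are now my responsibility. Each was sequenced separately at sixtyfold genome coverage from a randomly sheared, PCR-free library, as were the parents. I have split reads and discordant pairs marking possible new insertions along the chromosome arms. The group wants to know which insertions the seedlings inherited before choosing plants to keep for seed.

The key step is to require both junctions, with their target-site duplication, and an insertion allele fraction near one half or one, allowing for sampling and alignment losses.

That filter would discard real insertions after transposon-anchored PCR, where junctions amplify so unequally that I would need to accept single ends replicated across independent tissue pools. My libraries were never amplified, and a heterozygote should give a few dozen reads at each junction. Missing ends and very low fractions are therefore real grounds for doubt. I will apply the standard filter and compare the surviving sites with the parents.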